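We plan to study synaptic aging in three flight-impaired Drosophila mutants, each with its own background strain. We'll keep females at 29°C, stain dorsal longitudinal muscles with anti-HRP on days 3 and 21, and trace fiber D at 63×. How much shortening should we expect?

Your readout detects a component, while your question concerns a working assembly. Components can outlast the assembly and make it look better than it is. Long-stored algae, for instance, can give a respectable fluorescence ratio after photosynthetic electron transport has become undetectable. HRP similarly reports neuronal membrane whether or not synapses remain on it, so you could dismiss all three mutants wrongly.

You may well see no shortening. Such mutants usually have longer or unchanged arbors while their synapses deteriorate, although the direction depends on background and perturbation. What falls consistently is the share of boutons with Synapsin and dPak, so make that your primary readout. Count boutons in the HRP channel, score both markers with thresholds from young controls, and compare each mutant's change with that of its own background.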